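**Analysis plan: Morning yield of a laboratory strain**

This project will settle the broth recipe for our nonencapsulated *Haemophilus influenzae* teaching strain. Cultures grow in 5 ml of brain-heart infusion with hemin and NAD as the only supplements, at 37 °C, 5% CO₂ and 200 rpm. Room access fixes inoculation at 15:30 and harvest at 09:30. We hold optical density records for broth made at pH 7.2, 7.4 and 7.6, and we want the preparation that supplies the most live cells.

An 18-hour harvest falls in stationary phase, when the cells have spent hours in broth they have acidified. Our existing range is too narrow to offset much acid, and optical density includes dead cells. This species grows well from pH 9.0, where we expect roughly four times the viable yield of pH 7.5.

We will therefore compare starts of 7.5, 8.5 and 9.0 on three separate days, using equal inocula. Broth will be titrated with NaOH after autoclaving and then filter-sterilized. Supplements will go in immediately before inoculation because NAD degrades in alkali.

The primary outcome will be CFU/ml at 09:30, calculated as colonies × dilution factor ÷ ml plated. We will also report final pH and each count's ratio to the same day's pH 7.5 count. The condition with the highest mean count will be adopted.

Support for pH 9.0 comes from a narrow range of conditions, so we will call the winner the best value tested. Changing the strain, medium, atmosphere or harvest time will require retesting.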